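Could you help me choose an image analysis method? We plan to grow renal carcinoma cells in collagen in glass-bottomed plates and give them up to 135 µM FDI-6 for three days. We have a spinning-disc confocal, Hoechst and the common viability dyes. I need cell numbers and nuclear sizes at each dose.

Start by asking what will tell the software that a cell exists, and whether your treatment could erase it. If it can, the strongest responders never reach your spreadsheet. People sorting microglia, the brain's immune cells, face this after developmental loss of an actin regulator. For reasons still unsettled, a subset displays little of the usual identifying protein, so standard selection can miss it.

Your equivalent would be finding cells by their nuclei, which would make the top dose look emptier, and its occupants healthier, than they are. At that dose, FDI-6 can leave around half the cells without a Hoechst-visible nucleus. The cause is unknown, and a dead-cell dye may give no warning.

Instead, stain for 30 minutes with 2 µM calcein-AM and 4 µM ethidium homodimer-1, including 5 µg/mL Hoechst for the final 8 minutes. Build objects from calcein, add the dead cells, and only then assign DNA to them. Present nuclear sizes together with the proportions of cells whose nuclei are fragmented or undetectable.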